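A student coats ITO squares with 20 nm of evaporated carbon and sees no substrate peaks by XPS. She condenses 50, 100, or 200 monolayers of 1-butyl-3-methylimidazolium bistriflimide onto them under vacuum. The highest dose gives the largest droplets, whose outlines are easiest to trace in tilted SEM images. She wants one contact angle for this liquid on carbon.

1. Most people would trace the largest droplets first. Why is that risky?

The liquid can strip back such coatings by roughly 200 monolayers, so those droplets may touch ITO despite the earlier spectrum.

2. What should she check?

She should examine the ground between droplets on every dosed square at 20,000–100,000×, looking for ITO grains and shrunken carbon.

3. Which square should supply the angle?

She should use one whose carbon survived, perhaps at 50 or 100 monolayers. Limits are approximate, and some liquids cause damage by 100, so her images must decide.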